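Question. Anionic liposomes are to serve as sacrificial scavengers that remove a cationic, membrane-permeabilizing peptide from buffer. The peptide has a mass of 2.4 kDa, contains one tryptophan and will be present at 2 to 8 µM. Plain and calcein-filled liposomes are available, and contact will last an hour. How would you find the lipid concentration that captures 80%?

Model answer. Capture concerns location, whereas the handiest signal, dye release, reports disruption. Reading one from the other is risky whenever additional processes intervene, since these can masquerade as affinity.

That is probably why well-fitted equal-leakage lines can give partition coefficients several times larger than tryptophan spectra do. The finding may not extend to every peptide, but here it would mean adding too little lipid and leaving excess peptide behind.

Measure what remains free. Incubate plain liposomes with peptide for the hour, excite at 280 nm and subtract liposome blanks. Fit free and blue-shifted bound log-normal bands, fixing the former's position and width from a peptide standard, whose amplitude also calibrates it. Because the coefficient can vary non-monotonically with both concentrations, titrate lipid at several peptide levels from 2 to 8 µM, and interpolate to where one fifth remains free.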